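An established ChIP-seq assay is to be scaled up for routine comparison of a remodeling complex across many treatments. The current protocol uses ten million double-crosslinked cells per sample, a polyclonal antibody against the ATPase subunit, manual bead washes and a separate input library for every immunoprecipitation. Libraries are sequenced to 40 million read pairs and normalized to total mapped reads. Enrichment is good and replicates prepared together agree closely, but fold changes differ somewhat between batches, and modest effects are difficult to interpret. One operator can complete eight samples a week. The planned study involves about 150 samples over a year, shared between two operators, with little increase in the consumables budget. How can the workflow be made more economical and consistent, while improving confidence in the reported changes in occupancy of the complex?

I'd keep the ChIP chemistry, add a spike-in, put controls in every batch, and pay for it by cutting inputs and depth. Normalizing to total reads hides global changes and lets variation in IP efficiency distort fold changes, which may explain much of the batch effect.

Before committing to the antibody, check whether your ATPase serves several assemblies, as remodeler ATPases often do. If so, its signal could hold or rise where your complex is lost, even at known targets, and neither spike-ins nor replicates would reveal that. Pilot a complex-specific subunit alongside it in control cells and a few treatments. If that ChIP works well, make it the routine assay, which adds no libraries.

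Prepare one large lot of fixed foreign chromatin, freeze single-use aliquots, and add a constant amount per cell equivalent before the IP, aiming for 2 to 5% of reads. Mouse chromatin works in human samples if the antibody cross-reacts. Otherwise, use Drosophila chromatin with its own antibody, although that won't track your antibody's efficiency. Reserve one lot of the chosen antibody for the whole year.

Sequence one pooled input per cell line and batch, keeping separate ones for treatments that alter copy number or fragmentation. Store the rest, and check their spike-in proportions by qPCR. Downsample existing data to see whether 20 million pairs preserves your fold changes, then pilot two to five million cells with proportionally less antibody.

Move to magnetic beads in strips or plates with multichannel washes, which should make batches of 16 manageable. Standardize cell density, fixation times and shearing, and make the first crosslinker fresh, since reagents such as DSG hydrolyze readily. Have both operators process the same chromatin before starting.

Include vehicle controls and an aliquot of reference chromatin in every batch, and spread at least three biological replicates per treatment across batches and operators. Check a few positive and negative sites by qPCR before making libraries. Analyze a fixed peak set in DESeq2 or edgeR with batch in the model, and use the variation among controls to judge the smallest credible effect.

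If you stay with a shared ATPase, report the results as ATPase binding and confirm key findings with a complex-specific subunit. CUT&RUN could be cheaper still, but remodelers perform unevenly in it, so I'd switch only if it reproduces a known treatment effect before the study begins.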